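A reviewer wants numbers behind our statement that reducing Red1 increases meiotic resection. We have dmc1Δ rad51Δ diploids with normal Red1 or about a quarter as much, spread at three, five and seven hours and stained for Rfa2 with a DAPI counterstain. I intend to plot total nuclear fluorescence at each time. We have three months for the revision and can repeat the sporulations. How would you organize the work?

Some of the RPA in a meiotic spread does not mark resected DNA. It forms large clumps in DAPI-poor areas, even in rad50S cells that cannot resect their breaks. Clumps grow more frequent as Red1 declines, so nuclear totals would probably exaggerate your effect.

1. Repeat the time course with rad50S strains at both Red1 levels, staining everything together. A premeiotic or break-free sample could miss clumps that depend on meiosis or breaks.
2. Add Zip1 staining and select positive nuclei. Monitor spindle separation and use times before prophase exit. Your reduced-Red1 strain fails to arrest, so seven hours may be too late.
3. Give each nucleus an outer boundary and a second mask covering only chromatin, with its holes left open.
4. Establish size and low-DAPI criteria for clumps on the rad50S images, then apply them blind. Intensity alone might eliminate hyper-resected tracks.
5. Score at least 100 nuclei per strain and report the proportion containing clumps.
6. Quantify foci and tracks on chromatin outside clumps, subtracting retained area times per-pixel background from the sum. Include clump-bearing nuclei, or you will select different cells from each strain.
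7. Divide clump intensity by whole-spread intensity, both background-subtracted. There is no established value for this contamination.
8. Confirm that corrected rad50S signal is close to baseline and that the strain difference tolerates reasonable cutoff changes. The masking has not been validated, so draw no resection conclusion from images that fail either test.

Rest your reply to the reviewer on a hotspot Southern blot. Resection smears the break fragment downward, while longer tracts destroy restriction sites and yield bands above the parental fragment. Divide those upper bands by total lane signal and subtract the time-zero fraction. Quantify breaks separately, expecting roughly three quarters of normal in your reduced strain, because RPA signal depends on break number as well as tract length.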